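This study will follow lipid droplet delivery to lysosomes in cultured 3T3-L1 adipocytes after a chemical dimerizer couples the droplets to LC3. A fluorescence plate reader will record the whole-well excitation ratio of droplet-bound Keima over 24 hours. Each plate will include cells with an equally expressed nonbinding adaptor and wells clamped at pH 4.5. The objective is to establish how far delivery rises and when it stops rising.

A flattening ratio will not be taken as the end of delivery, because accumulating lipid can make lysosomes less acidic, which clamped wells cannot reveal.

At each analyzed time, we will image parallel wells from both arms and measure what fraction of LAMP1-enclosed droplets exceeds a fixed Keima cutoff. If this sensitivity falls, three-dimensional enclosure counts will become the primary outcome, and plate readings will describe acidification only.

We will also assay surface LAMP1 and triglyceride released over six serum-free hours. If both increase, residence will be reported as a lower bound on delivery.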